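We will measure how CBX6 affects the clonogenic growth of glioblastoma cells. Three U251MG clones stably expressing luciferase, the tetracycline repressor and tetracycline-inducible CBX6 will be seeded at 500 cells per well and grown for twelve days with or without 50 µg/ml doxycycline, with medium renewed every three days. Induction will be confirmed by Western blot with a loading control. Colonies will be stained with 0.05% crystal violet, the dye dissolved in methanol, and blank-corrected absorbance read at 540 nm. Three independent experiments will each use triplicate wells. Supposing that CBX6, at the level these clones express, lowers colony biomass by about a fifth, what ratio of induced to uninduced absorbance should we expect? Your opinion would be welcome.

If CBX6 were the only difference between the wells, I would expect 0.80. But the doxycycline dose stops me: 50 µg/ml is roughly 100 µM, whereas tetracycline repressor systems are usually fully induced by 0.1 to 1 µg/ml. The extra fiftyfold or more adds no induction, but it does inhibit mitochondrial translation, which begins to suffer at a few µg/ml. Human cell proliferation commonly slows at tens of µg/ml. Some drug will decay between feeds, but renewal every three days should keep it in that range.

How much slowing would matter? Twelve days allows roughly ten doublings, so losing a fifth of the biomass means losing only a third of one doubling, about 3% of the growth rate. If doxycycline slows growth by just 10%, I lose a whole doubling and the ratio becomes 0.4. At 30% slowing it becomes 0.1. Glycolysis may cushion these cells, and crowding in large untreated colonies may narrow the gap, but I doubt either would hide the drug's effect. The Western blot would still look fine, and all three clones would agree, because all receive the same dose.

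I therefore expect a ratio well below 0.8, probably below 0.5 and possibly near zero, with most of the loss caused by doxycycline. The exact value needs measuring. I would titrate to the lowest dose giving the same CBX6 level and treat repressor-expressing cells lacking inducible CBX6 in parallel. Once their ratio is near 1, I would expect about 0.8 in the CBX6 clones.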